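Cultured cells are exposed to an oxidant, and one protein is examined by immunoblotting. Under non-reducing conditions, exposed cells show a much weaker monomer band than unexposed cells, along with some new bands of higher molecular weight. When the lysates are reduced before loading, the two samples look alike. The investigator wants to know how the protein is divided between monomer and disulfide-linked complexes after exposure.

**Question 1. Does recovery with reductant show that the missing monomer was in the larger bands?**

No. Reduction releases complexes, but it can also reverse modifications that prevent an antibody from recognizing monomer. Most of the protein might never have changed size. Unequal detection would also distort comparisons within the non-reducing lane.

**Question 2. Which experiment distinguishes these possibilities?**

A diagonal gel does, because it sorts by size before restoring detection. Block thiols before lysis, run a non-reducing lane, and cut it out. Soak it in DTT, initially 500 mM for 15 minutes at 65 °C, adjusting until recovery levels off. Run the strip across a second, reducing gel and blot. With D as the diagonal monomer signal and C as the summed signals at the same height from larger species, roughly C/(C + D) was complexed.

**Question 3. What can be claimed without that experiment?**

The investigator can report reductant-reversible loss of monomer immunoreactivity and the appearance of larger species, without proportions. Masking cannot be assumed either, since its support is qualitative and limited to one protein.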